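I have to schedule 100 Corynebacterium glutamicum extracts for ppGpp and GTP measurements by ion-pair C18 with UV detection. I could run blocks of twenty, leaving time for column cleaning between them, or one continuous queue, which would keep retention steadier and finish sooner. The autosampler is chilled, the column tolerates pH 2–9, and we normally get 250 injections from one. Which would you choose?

The continuous queue assumes that each injection leaves the column as it found it. With crude material, strongly held components can collect run after run, and the most susceptible analyte suffers long before the column as a whole fails.

In E. coli work that analyte is ppGpp. Its peak can develop a broad, flat component after 30–50 injections, probably because retained divalent metals bind its phosphates. Your organism may behave differently, but you risk underestimating ppGpp in half the queue or more while GTP looks fine.

Choose the blocks, and use the gaps for chelation, since water and solvent remove metals poorly. Rinse with 5% acetonitrile, pass 20–30 mL of 50 mM EDTA at pH 8.0, and rinse promptly with another 30 mL of 5% acetonitrile. Do your organic wash, then reload the ion-pair reagent until retention settles. A ppGpp standard every ten injections will tell you whether twenty is a suitable block size. Before starting, try an extract spiked at your expected concentration. If the peak can't be quantified, keep C18 for GTP and run ppGpp separately by anion exchange.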